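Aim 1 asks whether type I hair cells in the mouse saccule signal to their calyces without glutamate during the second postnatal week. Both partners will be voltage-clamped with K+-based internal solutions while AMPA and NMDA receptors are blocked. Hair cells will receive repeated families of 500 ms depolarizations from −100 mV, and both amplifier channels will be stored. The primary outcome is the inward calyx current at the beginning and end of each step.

Eligibility will be decided block by block from unsubtracted presynaptic records. A graded, blocker-resistant response is insufficient because K+ expelled from a pipette after seal loss can produce one.

Each block must show a holding voltage-to-current ratio above approximately 100 MΩ, membrane capacity transients during ±10 mV pulses from holding, and nonlinear activation with tail currents. Blocks lacking these features, or lacking the presynaptic trace, will be excluded. An ohmic relation through the origin after offset correction will be scored as electrode failure.

As secondary evidence of artifact, we will flag symmetric calyx onset and offset jumps, and evoked time constants within about 10% of the relaxation following a +10 mV calyx step. These limits are provisional, so borderline blocks will be inspected for partial failure.

For eligible pairs, end-of-step and immediate tail measurements, with voltages corrected for series resistance, will give G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. A positive shift in Erev with increasing outward current will support cleft K+ accumulation.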